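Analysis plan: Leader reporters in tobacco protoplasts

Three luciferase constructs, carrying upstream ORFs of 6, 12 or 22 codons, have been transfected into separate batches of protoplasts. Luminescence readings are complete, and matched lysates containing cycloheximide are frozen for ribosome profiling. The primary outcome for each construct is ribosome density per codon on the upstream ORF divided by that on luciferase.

We will sequence fragments of about 20–38 nt and calculate the outcome from short and long footprints pooled, once both prove periodic. Conventional 27–36 nt selection omits the roughly 21–25 nt footprints of ribosomes with unoccupied A-sites, which persist under cycloheximide. These can be overrepresented around initiation sites and, according to a single laboratory, at termination sites and within leaders. Omitting them would probably depress our ratios, if only modestly.

Because support across laboratories is inconsistent, we will quantify the bias for each construct as the pooled ratio divided by the long-only ratio.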